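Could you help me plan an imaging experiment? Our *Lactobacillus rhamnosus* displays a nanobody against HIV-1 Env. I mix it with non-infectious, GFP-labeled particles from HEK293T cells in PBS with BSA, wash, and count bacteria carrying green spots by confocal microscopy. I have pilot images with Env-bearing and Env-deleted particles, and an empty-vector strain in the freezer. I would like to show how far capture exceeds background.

Spots appear when the nanobody catches Env, but probably also when bacterial lectins catch producer-cell glycoproteins. BSA cannot block that route. Env-deleted particles can be the stickier kind, so they exaggerate background.

Add 50 mM methyl-α-D-mannopyranoside during binding. Image both particle types, matched by p24, on both strains, with and without sugar. Expect Env-deleted binding to drop severalfold while capture holds. The evidence is limited, so confirm this in your images. Then, using Env-bearing particles with sugar, subtract the empty-vector percentage of spotted cells from the display percentage.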